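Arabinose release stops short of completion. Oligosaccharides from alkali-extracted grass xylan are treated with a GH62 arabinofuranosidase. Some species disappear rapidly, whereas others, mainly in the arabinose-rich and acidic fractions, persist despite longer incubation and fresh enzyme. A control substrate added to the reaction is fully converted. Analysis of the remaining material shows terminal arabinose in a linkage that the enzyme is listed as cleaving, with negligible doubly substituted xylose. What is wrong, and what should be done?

Most likely nothing is wrong with the enzyme, and the remaining arabinose is shielded by neighbouring substituents. GH62 binds several backbone xyloses, so glucuronic acid or another arabinose on the adjacent xylose can prevent it from reaching an otherwise cleavable linkage. That fits survival in the acidic and arabinose-rich fractions. The converted control and the failure of fresh enzyme rule out inactivation and general inhibition, so more GH62 is unlikely to help.

There are three possibilities worth testing, likeliest first:

- The backbone is too crowded. Treat both fractions with a GH51 arabinofuranosidase, which can remove crowded arabinose that GH62 leaves. This may not hold for every enzyme, so check yours on an aliquot first. Fallbacks are a GH54, or removing glucuronic acid with a GH115 α-glucuronidase and repeating the GH62 treatment, although adjacent arabinose can block GH115 too. GH67 will substitute only if the acid is on the non-reducing terminal xylose.
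- The terminal arabinose is attached to another arabinose. Grass xylans can carry short side chains in which the linkage is still α-1,2 or α-1,3, but the sugar underneath is wrong for GH62. Look for internal arabinose in the linkage data, and try GH51 to remove the cap.
- The arabinose is too close to a chain end for your particular GH62, although some cope well with this. GH51 often handles such short fragments. Alternatively, apply GH62 to the polymer before fragmenting it.

To distinguish these quickly, split a resistant fraction into five tubes: no enzyme, GH62, GH115, GH115 plus GH62, and GH51. Start with about 1 mg/mL substrate and 0.5 µM of each enzyme overnight at pH 5.5 to 6 and 30 to 37 °C. Measure free arabinose and oligosaccharide profiles by HPAEC-PAD. Release that depends on GH115 demonstrates blocking by glucuronic acid, but no release does not exclude it, since the acid may still be attached. Release by GH51 fits crowding and gives you a remedy without proving the cause.

To confirm side chain positions, or if a species survives everything, purify it for MS/MS after permethylation, or for 2D NMR, since intact mass cannot distinguish arabinose from xylose. If you only need total arabinose, use 2 M TFA at 120 °C for an hour.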